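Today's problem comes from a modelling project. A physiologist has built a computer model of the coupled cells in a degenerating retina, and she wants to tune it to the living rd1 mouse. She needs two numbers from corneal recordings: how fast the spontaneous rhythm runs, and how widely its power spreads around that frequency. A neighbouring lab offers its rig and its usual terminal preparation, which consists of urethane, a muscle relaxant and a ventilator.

Ask first what that preparation does to the cells she is modelling. The rhythm comes from bipolar and AII amacrine cells and depends on potassium conductances and inhibition, so an anaesthetic can retune it. Under urethane she would get a handsome peak at 7-8 Hz, roughly 1 Hz wide, and she would fit her conductances to a drug effect. Under ketamine/xylazine, the peak is at 10-15 Hz and about 5 Hz wide, with or without paralysis and ventilation. We prefer the broader result because its frequency matches isolated retina, where blocking NMDA receptors leaves the rhythm alone.

So she induces with 87.5 mg/kg ketamine and 10 mg/kg xylazine intraperitoneally, adding 10% ketamine doses before the hour runs out. She uses no diazepam, which almost silences the oscillator, and she distrusts isoflurane and barbiturates because they too strengthen GABA-A signalling.

Her mice can breathe for themselves, since breathing artefacts at 1-3 Hz fall well below the peak. Should she need paralysis, she first learns the top-up schedule in unparalysed animals. Pancuronium, at 0.4 mg/kg intraperitoneally, comes only after surgical anaesthesia and ventilation. She then follows heart rate continuously and supplements at any sign of arousal.

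With the head fixed and whiskers taped back, she records from the cornea in the dark, passing 0.1-500 Hz and sampling at 2 kHz. She filters five-second epochs at 1-45 Hz, discards artefacts and averages each eye's spectra. She fits log power with an aperiodic background and Gaussian peaks. The mean is the frequency, and the standard deviation times 2.355 is the full width at half maximum. The medians across animals become her targets.

Finally, she verifies that healthy mice have no such peak and that it does not follow breathing or pulse. Bear in mind that this advice rests on little direct evidence, none of it from awake animals. She should therefore test her model over a range of values.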